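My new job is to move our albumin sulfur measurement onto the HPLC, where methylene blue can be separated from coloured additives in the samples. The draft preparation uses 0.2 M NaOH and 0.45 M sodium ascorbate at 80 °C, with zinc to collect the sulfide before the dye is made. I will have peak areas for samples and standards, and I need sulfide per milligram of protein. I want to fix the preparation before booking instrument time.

First I will strike out the ascorbate. At this dose, in this hot NaOH, it takes away much of the sulfide signal from albumin. Hot alkali does the releasing without it. The column can separate dye from additives, but it cannot give me back dye that never formed, so even a clean peak would understate the answer.

Next comes the timing of zinc. It has to go in ahead of the heat, or I should expect to keep only a fifth or so of the signal.

Each tube will get 0.5 mg of albumin in 50 µL and 100 µL of 0.4 M trisodium phosphate, which gives steadier replicates than NaOH. I will follow with 50 µL of 0.5 M SDS, purely as a precaution against precipitation, and 15 µL of 10% zinc acetate. After 45 minutes capped at 95 °C, I will wash the precipitate, form the dye, clarify and inject, calibrating against standards treated alike.

I am booking the instrument for this ascorbate-free preparation and will report alkali-labile sulfur.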